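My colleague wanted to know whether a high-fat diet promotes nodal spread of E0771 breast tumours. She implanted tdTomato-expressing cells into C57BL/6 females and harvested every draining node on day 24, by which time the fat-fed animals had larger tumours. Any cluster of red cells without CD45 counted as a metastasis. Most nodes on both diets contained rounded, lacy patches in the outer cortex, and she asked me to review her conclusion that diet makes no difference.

Rounded, lacy patches in the outer cortex have the shape and position of follicular dendritic cell networks. In mice with working immunity, these stromal cells collect tdTomato draining from the tumour even when nothing has metastasised. They are CD45-negative and joined together, so they satisfy both of her criteria. Counting them can make the diets look alike while hiding a real difference.

She should stain spare sections from at least three separated levels with DAPI, IgD to outline follicles and CD21/35 to reveal the networks. Red signal following a CD21/35-bright mesh must be excluded. CD169 and LYVE-1 on adjacent sections will locate sinus macrophages and lymphatics, letting her discard ingested specks too. Blinded to diet, she should accept only intact, nucleated, marker-negative cells with red cytoplasm throughout, using a cutoff chosen beforehand.

The single harvest day also mixes faster growth with greater spread. She needs nodes from primaries of matching size, which may require another cohort.

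This deposition is documented in only one mammary model, so she should record the excluded area to learn how much it matters in hers.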